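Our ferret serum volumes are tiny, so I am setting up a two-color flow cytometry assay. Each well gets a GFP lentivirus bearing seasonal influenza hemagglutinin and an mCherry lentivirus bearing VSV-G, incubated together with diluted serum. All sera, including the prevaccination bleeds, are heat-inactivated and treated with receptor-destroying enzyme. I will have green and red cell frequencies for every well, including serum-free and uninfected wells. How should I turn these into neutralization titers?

The natural first move is to divide green by red, but that assumes serum spares the red virus. Ferret sera can inhibit VSV-G nonspecifically despite your treatments. Apparent infectivity equals true infectivity divided by the standard's surviving fraction, so losing half the red signal would make a true 30% read as 60% and lower your titers.

Start instead with an mCherry virus bearing RdPro, a modified RD114 envelope. Either envelope would suit mouse serum. Evidence in ferrets is scant, so compare both using several pre- and postvaccination sera under your exact conditions, across all dilutions including the most concentrated. Keep infection in the linear range.

Analyze each color alone first, as 100 × (frequency with serum − uninfected background) / (serum-free frequency − uninfected background). Accept a standard only if it stays near 100%, within serum-free replicate scatter and without a dose trend. Then divide green percent infectivity by the red surviving fraction and fit the 50% point.

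If an inhibited VSV-G is your only option, fit the green percentages alone and assess specificity against the prevaccination bleeds.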